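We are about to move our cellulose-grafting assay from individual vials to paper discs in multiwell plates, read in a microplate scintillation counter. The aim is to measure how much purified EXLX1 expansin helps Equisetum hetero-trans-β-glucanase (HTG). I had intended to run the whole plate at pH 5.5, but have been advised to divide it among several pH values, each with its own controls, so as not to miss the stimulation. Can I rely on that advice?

Yes. For these two proteins, assaying at pH 4.5, 5.5, 6.0 and 6.8 reveals stimulation that 5.5 alone misses. Expect the strongest enhancement at 4.5, a moderate one at the two highest values, and nothing significant at 5.5, even though that is HTG's optimum. You are running the same in vitro reaction in a different container.

Assign six wells to each pH, three with 0.013 mg/mL EXLX1 and three with its buffer, and add inactivated-HTG wells as blanks. Intersperse treatments across the plate and seal it against evaporation. Because the well volumes are tiny, measure pH in scaled-up mock mixtures. Settle on one enzyme dose and incubation time that keep incorporation linear across all four conditions. Move the discs into alkali-resistant vessels for the hot NaOH wash, and wear face protection.

After subtracting blanks, compare each expansin group only with the controls at its own pH. Give the absolute increase alongside the fold increase, which a low baseline exaggerates. Go ahead and lay out your first plate with all four pH values.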